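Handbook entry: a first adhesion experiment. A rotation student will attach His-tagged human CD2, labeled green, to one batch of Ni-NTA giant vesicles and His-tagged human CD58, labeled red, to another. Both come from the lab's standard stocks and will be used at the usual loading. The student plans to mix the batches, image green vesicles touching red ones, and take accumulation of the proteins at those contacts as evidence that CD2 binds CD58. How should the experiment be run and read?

Enrichment at a contact can mislead when a protein makes vesicles adhere by itself, as refolded, labeled class I peptide-MHC and commercial PD-L1 do on Ni-NTA membranes. The proteins here are CD2 and CD58. Neither shows clear self-binding when anchored this way, and together they serve as the standard positive control for the assay. The student's reading is sound.

1. Load each protein onto its own vesicles and remove the unbound protein before mixing. This limits background fluorescence and keeps free protein from coating the other population.

2. Combine the batches in a passivated chamber, using buffer matched in osmolarity to the vesicle interior. Passivation keeps vesicles from rupturing on the glass, and matching the buffer avoids osmotic stress.

3. Let the vesicles settle and meet. The proteins need time to diffuse into a new contact, so wait until its brightness is steady.

4. Take a confocal section through the middle of each green and red pair, keeping the settings fixed and the detector below saturation. Clipped pixels would understate the accumulation.

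5. Subtract background, then measure the contact and a stretch of free membrane on each vesicle. The free membrane provides a reference for that pair's own loading.

6. In each channel, divide the contact intensity by the sum of the two free-membrane intensities. Simple overlap gives 1, so values clearly above 1 mean that protein has moved into the contact.

7. Repeat over many pairs, choosing them by clear geometry. Picking only the brightest would bias the average upward.

Run the experiment as planned, and report enrichment at the green and red contacts as binding between CD2 and CD58.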